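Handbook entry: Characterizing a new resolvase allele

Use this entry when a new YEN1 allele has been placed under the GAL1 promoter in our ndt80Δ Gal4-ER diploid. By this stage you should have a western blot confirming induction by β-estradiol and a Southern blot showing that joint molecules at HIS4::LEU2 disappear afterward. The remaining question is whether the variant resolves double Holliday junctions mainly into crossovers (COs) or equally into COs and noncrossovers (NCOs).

1. Introduce REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1 so that rapamycin can stop double-strand breaks. Arrested cells otherwise keep making them, and the nuclease probably cuts young intermediates destined to become NCOs. Subtracting an uninduced control then undercounts its NCOs, making an unbiased enzyme look CO-specific.
2. Sporulate until Zip1 staining shows 80–85% of cells fully synapsed, usually seven hours, so that junctions form normally.
3. Split into 1 µg/mL rapamycin and vehicle. Wait about an hour, because existing breaks need time to clear.
4. Sample, split each culture into 4 µM β-estradiol and vehicle, and collect through twelve hours. The first sample is your baseline.
5. Measure junctions in psoralen-crosslinked XhoI digests. Measure products as percentages of lane signal in XhoI/NgoMIV digests, which distinguish COs from NCOs.
6. Confirm that junctions and both products plateau with rapamycin alone, because the calculation assumes no background. Otherwise, check depletion and induce later.
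7. With both drugs, calculate (final CO − baseline CO) / (final NCO − baseline NCO). About one means unbiased. Disregard small differences, which duplicates at one hotspot cannot resolve.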